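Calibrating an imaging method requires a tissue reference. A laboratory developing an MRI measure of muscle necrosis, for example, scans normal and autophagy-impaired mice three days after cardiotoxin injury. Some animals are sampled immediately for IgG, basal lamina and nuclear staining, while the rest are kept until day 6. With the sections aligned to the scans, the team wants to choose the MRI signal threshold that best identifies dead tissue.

IgG enters any sufficiently permeable fibre, whether or not it dies. In autophagy-impaired muscle, apparent survivors containing IgG and internalised dystrophin can occupy most of a section, so calibrating against uptake could label living tissue dead. Mark positive fibres of normal size and shape, with peripheral nuclei and no adjacent infiltrate, as leaky. Fit the threshold using only positive fibres with infiltrate as the necrotic reference. Survival is not firmly established, so first check matching day 6 regions for full-sized, peripherally nucleated fibres. Small, centrally nucleated fibres would instead indicate death and replacement.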